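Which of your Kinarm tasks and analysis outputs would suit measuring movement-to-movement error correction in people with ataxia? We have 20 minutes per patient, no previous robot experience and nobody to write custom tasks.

I would use Visually Guided Reaching from the Kinarm Standard Tests, plus a ready-made visuomotor rotation task if you can obtain one. Standard reaching characterizes ataxia well, but its outputs describe accuracy and corrections within a movement. As far as I know, no standard report gives a movement-to-movement correction rate.

I would spend the 20 minutes as follows:

1. Allow five minutes for seating, calibration and practice. The Exoskeleton supports weak arms but takes longer to fit than the End-Point robot.

2. Spend three to four minutes on Visually Guided Reaching with one arm. Initial direction angle reflects aiming, while path length ratio and speed maxima count reflect corrections along the way.

3. Use about ten minutes for 100 to 120 reaches to one target, with endpoint feedback only. After 20 baseline reaches, vary the cursor rotation randomly among zero and about 8 degrees either way. Ask Kinarm support or an established lab for an existing task that you can configure through its parameter tables, and confirm compatibility and licensing before committing.

For analysis, export the individual trials and regress the change in initial hand direction on the rotation just experienced. The slope, with its sign reversed, estimates correction and needs only a short script. Expect group comparisons to be more reliable than individual scores.

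Avoid simply regressing error change on the previous error in unperturbed reaches. Pure noise gives an apparent correction rate of 1, so highly variable patients can look like excellent correctors.

If no rotation task is available, run Visually Guided Reaching and Arm Position Matching, which checks for proprioceptive loss, and describe the study as measuring reaching impairment. If correction between movements is essential, commissioning that one task is worth the cost.

Pilot on a few controls and two patients, allowing generous time limits and start targets so that tremor does not prevent trials from starting. Record a SARA score at the same visit.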